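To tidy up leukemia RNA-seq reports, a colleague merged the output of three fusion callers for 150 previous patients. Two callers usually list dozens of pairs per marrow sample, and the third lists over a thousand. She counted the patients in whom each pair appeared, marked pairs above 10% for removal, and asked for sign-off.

The third caller's sheer volume means that it largely determines these counts. Its false calls could push a real leukemia driver onto the removal list. Rebuild the table with caller identities intact. First require two callers to agree within a sample, in past and incoming cases. Then divide the past patients meeting that rule by 150, and apply a cutoff comfortably above the commonest driver's prevalence. Where just one caller reports a pair often, discount its vote and examine the others. Before sign-off, check that confirmed cases survive when left out of the table.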